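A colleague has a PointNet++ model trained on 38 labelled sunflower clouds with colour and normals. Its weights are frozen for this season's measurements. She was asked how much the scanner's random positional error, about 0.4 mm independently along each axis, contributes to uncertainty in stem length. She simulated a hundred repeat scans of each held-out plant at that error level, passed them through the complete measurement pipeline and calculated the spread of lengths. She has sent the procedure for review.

Most people would begin by adding Gaussian noise at the scanner's measured level, as she did, and here that is correct.

Matching the scanner can be a poor choice when noise is used to train a network on a few dozen clouds with colour and normals. Such small displacements may barely affect overfitting. In that setting, it is worth searching up to a tenth of plant height and beyond, even though organs lose their shapes, probably because this makes positions too unreliable to memorise.

Her weights are frozen, however. Nothing learns from the simulated scans, so there is no memorisation to prevent. The noise stands for a physical error, and its size must come from the instrument. Displacing points by centimetres would describe a scanner that we do not own.

She should proceed with a standard deviation of 0.4 mm per axis, using fresh draws for each copy, and report the standard deviation of stem length for each plant. The report should identify this as the contribution of random positional error alone. The procedure needs no changes.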